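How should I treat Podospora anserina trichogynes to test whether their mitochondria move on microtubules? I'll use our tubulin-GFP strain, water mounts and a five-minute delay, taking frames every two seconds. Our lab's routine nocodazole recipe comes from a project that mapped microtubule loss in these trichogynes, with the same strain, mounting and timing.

Best answer. Inherited doses can hide real effects, much as a moderate dose of calcofluor dye on rich medium detects strong chitin restoration in yeast but misses weak restoration. In Podospora, bundles can outlast 175 µM nocodazole and need about 350 µM for prompt removal. That is unexplained and inconsistently reported, so a dose taken from yeast needs checking against a tubulin reporter, with a stock strong enough to reach that range.

The trap requires a dose set on some other target, and yours was set on microtubules in these very cells and conditions. Use the routine recipe unchanged, mount beside the usual DMSO control, and start filming at five minutes.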